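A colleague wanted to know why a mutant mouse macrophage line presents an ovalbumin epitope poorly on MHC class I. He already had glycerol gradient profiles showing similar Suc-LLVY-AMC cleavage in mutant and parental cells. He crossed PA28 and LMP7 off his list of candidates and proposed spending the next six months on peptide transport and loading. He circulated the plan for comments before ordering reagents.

The plan depends on two exclusions that these data cannot support. Macrophages lacking PA28α/β can produce an almost ordinary gradient peak, even though PA28 can affect which peptides a proteasome makes. Cells lacking LMP7 build cores with β5 instead, and the reported effect on this substrate ranges from a decrease through no change to an increase, with no established explanation. He could spend months studying transport when the fault lies in making the epitope.

His first experiment should be a blot of parental and mutant lysates for PA28β and LMP7. Because results differ between labs and may not carry over to his line, he should also run wild-type cells and each knockout on his own gradients to learn what they can detect.

If either band is reduced, he should restore that protein and test whether presentation recovers. If both are normal, transport becomes a more reasonable target, although selective PA28α loss and failed docking remain possible. A PA28α blot and a native gel probed for α4, Rpt6 and PA28β would address those.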